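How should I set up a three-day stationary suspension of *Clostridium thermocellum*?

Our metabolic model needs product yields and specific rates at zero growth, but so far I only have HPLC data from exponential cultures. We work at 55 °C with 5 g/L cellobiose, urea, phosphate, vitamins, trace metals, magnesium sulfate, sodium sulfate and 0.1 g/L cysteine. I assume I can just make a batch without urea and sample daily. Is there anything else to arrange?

Dropping the nitrogen source is the standard way to stop growth, but in this organism it also undermines fermentation. Expect a slowdown at around 24 hours and a halt with something like half the cellobiose remaining. Loss of ammonium activation of pyruvate phosphate dikinase and malic enzyme may be responsible, though that is unproven. For three days, make sulfur the limiting nutrient.

1. Keep urea, phosphate, vitamins, cellobiose and trace metals as they are. Remove sodium sulfate and swap magnesium sulfate for magnesium chloride.
2. Cut cysteine, which also supplies sulfur, to 0.01 g/L. Don't eliminate it or replace it with sulfide. Deoxygenate thoroughly.
3. Wash growing cells anaerobically and resuspend them at an OD600 of 0.6 to 0.7.
4. Include a complete-medium bottle, which should reach OD 2.5 to 3. Also include a sulfur-limited bottle without cellobiose to reveal products from stored glycogen. It should make no more than about 0.2 mM acetate.
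5. Read the OD frequently. It should level off near 1.3 to 1.5, and that moment is your time zero. Growth well beyond this suggests sulfur carryover. Supply more cellobiose if a pilot leaves too little at this point.
6. From then on, measure cellobiose, glucose, ethanol, acetate and lactate, which becomes a major product.
7. Work out fermented cellobiose as moles consumed minus half the moles of glucose released. Yield is product formed over fermented cellobiose. Specific rate is fermented cellobiose or product per liter, divided by both biomass concentration and elapsed time.
8. Give rates interval by interval. They decay rapidly at your 55 °C and more gently at 45 to 50 °C.

Label the values in your model as coming from sulfur-limited cells. The amounts derive from one lab and aren't established optima, so check that cellobiose keeps falling and products keep rising on days two and three while the OD no longer increases.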